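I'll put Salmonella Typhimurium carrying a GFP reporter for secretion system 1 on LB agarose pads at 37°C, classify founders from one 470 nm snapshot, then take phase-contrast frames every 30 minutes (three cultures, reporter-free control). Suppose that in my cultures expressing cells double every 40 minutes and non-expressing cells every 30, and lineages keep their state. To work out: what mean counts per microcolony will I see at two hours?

The 470 nm exposure is the detail to weigh, because blue light can generate reactive oxygen species and slow bacterial growth. Excited GFP could add a little damage in the expressing cells, which would exaggerate their apparent growth cost. For that to matter, the dose would have to be substantial, as it can be with intense excitation repeated over many frames. Here each founder receives one snapshot, typically lasting a fraction of a second. The remaining four or five frames use brief, low-intensity transmitted light, shared by both cell types. At ordinary settings this is too little to shift the counts appreciably, so the stated doubling times can be used as they stand.

Because lineages keep their state, each microcolony grows at its founder's rate throughout. Starting from one cell, the expected count is 2 raised to the number of doubling times elapsed.

Expressing founders go through 120/40 = 3 doublings, giving 2³ = 8 cells.

Non-expressing founders go through 120/30 = 4 doublings, giving 2⁴ = 16 cells.

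Individual microcolonies will scatter around these values, since founders start at different points in the cell cycle and division times vary. Average the counts within each class for each culture, and then compare the classes across the three cultures. The 30-minute frame interval need not capture each division, because the count comes from the frame at 120 minutes. Colonies of this size should still be single layers on the pad, so their cells can be counted directly by phase contrast.

At two hours, expect means of **about 8 cells per microcolony from expressing founders and about 16 from non-expressing founders**, a twofold difference produced by one extra doubling.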